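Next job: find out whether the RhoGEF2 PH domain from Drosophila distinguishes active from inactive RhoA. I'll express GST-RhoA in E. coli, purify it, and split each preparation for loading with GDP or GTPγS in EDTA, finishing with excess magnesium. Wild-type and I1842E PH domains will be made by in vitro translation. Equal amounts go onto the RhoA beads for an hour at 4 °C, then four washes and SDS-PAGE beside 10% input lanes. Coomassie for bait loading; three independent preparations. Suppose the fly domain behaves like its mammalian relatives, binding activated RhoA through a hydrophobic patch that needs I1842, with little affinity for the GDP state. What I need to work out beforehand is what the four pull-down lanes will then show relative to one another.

EDTA strips magnesium from RhoA so that its nucleotide can exchange, and excess magnesium then locks the new one in. GTPγS holds the switch regions in the active conformation, while GDP leaves them inactive. Splitting each preparation means that both sets of beads carry the same protein, with matching amounts confirmed by Coomassie.

A PH domain that reads the active conformation should stay on the GTPγS beads through the washes. I1842E puts a charge into the hydrophobic contact patch, so it should remove most of that binding.

Could the PH domain stick to GST and only appear to bind RhoA? GST and beads are identical in all four lanes, so such sticking would be just as strong with GDP as with GTPγS. It could not create a nucleotide preference, and it would have to be unusually strong to hide one after four washes. Nothing here suggests that, and the GDP lanes already set an upper limit on this background.

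The input lanes should show similar amounts of the two translated proteins, and I'll express each pull-down relative to its own input. Recovery may be below the 10% input signal, since this is a modest-affinity interaction.

Across the three preparations, I expect one clearly strongest lane, which is wild-type PH with GTPγS-RhoA. Wild type with GDP-RhoA will be faint or blank, and I1842E will be at or near that background with either nucleotide.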